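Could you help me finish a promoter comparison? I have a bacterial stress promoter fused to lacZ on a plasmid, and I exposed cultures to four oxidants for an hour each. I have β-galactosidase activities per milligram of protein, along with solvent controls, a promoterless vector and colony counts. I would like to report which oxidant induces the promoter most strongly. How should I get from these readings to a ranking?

Base the ranking on mRNA. Oxidants can inactivate β-galactosidase and may slow its translation, so each agent can hide a different share of its own induction. A strong but damaging inducer could finish last. Your controls cannot reveal this, because living cells with normal protein content can still contain inactive enzyme. Washing will not restore it.

The evidence for such damage is limited and comes largely from high doses, so check your own conditions.

1. Prepare extract from untreated cells expressing LacZ. Incubate portions for an hour with each oxidant dose or its solvent, and include oxidant-only blanks. Withhold reducing agents until the assay, since they can quench oxidants. Retention is treated activity divided by solvent activity.
2. Give the same treatments to cells carrying a constitutive or operator-deleted fusion. Measure lacZ mRNA as well as activity, because even this promoter may respond. Activity that falls relative to mRNA indicates interference.
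3. Accept enzyme readings only where neither test shows a loss beyond replicate scatter. If an agent fails, reduce its dose and retest, or compare all four by quantitative RT-PCR.
4. Grow at least three independent cultures, and take RNA and extract from the same flasks. Quantify lacZ, the native transcript and 16S rRNA, confirming that this reference stays steady. Run reactions without reverse transcriptase to detect plasmid DNA.
5. Calculate ΔCt = Ct(target) − Ct(reference). If amplification is nearly perfectly efficient, mRNA fold = 2^(ΔCt control − ΔCt treated). For enzyme fold, subtract background and divide treated by control specific activity.
6. Present both values, and follow the mRNA where they disagree.

Do not rescue your existing readings by dividing them by retention, because enzyme inside a cell experiences a different exposure. Nor should you attribute every gap to damage, since LacZ made before treatment also compresses the apparent induction.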